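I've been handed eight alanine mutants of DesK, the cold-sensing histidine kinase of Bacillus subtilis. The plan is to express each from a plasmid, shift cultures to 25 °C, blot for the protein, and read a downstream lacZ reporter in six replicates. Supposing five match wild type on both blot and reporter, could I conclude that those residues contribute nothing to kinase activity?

Unequal expression is the obvious worry, but the blot covers that. What bothers me is judging a part by a distant outcome under a strong stimulus. Such outcomes can be complete with capacity to spare, so a large loss never registers. Campylobacter with partly faulty flagella can clump and settle like its parent in saline, although a trace of detergent exposes the defect, possibly by weakening adhesion.

My permissive test would be lacZ. If a little phosphorylation induces it fully, I would dismiss residues that matter. For DesK that is only a suspicion, but other sensor kinases can lose much of their activity and still control a reporter completely.

So the five stay unresolved until I measure autophosphorylation, which neither blots nor further replicates can do. I'll purify them alongside wild type and a control lacking the phosphoaccepting histidine, incubate equal amounts with [γ-32P]ATP, and compare labelling per protein over the linear range, at least three times. Any residue whose mutant is clearly slower gets listed as important, but masked in cells.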